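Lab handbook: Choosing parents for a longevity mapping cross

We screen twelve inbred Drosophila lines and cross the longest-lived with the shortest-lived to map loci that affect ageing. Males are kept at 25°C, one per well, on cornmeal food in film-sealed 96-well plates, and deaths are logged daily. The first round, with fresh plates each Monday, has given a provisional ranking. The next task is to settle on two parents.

1. Repeat the ranking with fresh plates every 2–3 days before crossing anything. Droplets collect in sealed wells and appear to kill some strains more readily than others. Parents chosen under weekly changes could have you mapping tolerance of wet housing.
2. Keep the 96-well format, with about 170 µL of food, cooled and surface-dry before sealing. Bigger wells do not rescue survival and may harm old flies.
3. Aspirate flies through a cross cut in the film into matching positions. This preserves identity and avoids repeated anesthesia.
4. Circulate the air and light plates evenly, because temperature differences could encourage condensation.
5. Log droplets and wet or stuck bodies. For each day since transfer, divide deaths by flies alive at that day's start. Rates that repeatedly climb until replacement implicate the housing.
6. Choose parents from the new ranking, distrusting gaps that have shrunk.

The evidence covers males of few strains, and water is an unproven cause. Frequent changes may not restore full lifespan, so confirm both parents in conventional vials.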